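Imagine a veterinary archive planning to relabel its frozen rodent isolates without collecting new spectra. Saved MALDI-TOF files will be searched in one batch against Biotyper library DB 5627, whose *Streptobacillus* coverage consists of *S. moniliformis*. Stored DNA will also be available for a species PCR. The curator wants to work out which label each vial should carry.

Saved or fresh, a spectrum is scored by resemblance. On this library, one sister lineage is known to reach 2.0. PCR depends on primer binding, which relatives also allow. Two positives therefore cannot establish the species.

Gene sequences do distinguish these organisms. It follows that naming requires near-full-length 16S identity of at least 99.8% to the type strain, plus membership of its cluster in a *groEL*–*recA*–*gyrB* tree.

Since laboratories' results disagree, check several high-scoring archive isolates by sequencing, including an authenticated control. Label vials "*Streptobacillus* sp." until their sequences qualify.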